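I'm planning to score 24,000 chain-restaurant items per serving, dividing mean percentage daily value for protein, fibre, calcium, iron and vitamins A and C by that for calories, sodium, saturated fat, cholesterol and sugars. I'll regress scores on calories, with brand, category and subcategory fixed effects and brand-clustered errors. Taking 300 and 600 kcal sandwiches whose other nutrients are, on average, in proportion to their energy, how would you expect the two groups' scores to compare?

I'd expect the two groups to score about the same. Calories do sit in the denominator as well as being your predictor, so my first thought is whether that forces the bigger sandwiches down. It would if calories rose while the beneficial nutrients lagged behind. Here, though, going from 300 to 600 kcal doubles everything on average, so the numerator and denominator both double and the factor cancels. A sandwich scoring 15/20 becomes 30/40, which is still 0.75. Neither group has a denominator near zero to make the ratio unstable, either. Individual recipes will scatter, but these sandwiches should give a calorie slope close to zero.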